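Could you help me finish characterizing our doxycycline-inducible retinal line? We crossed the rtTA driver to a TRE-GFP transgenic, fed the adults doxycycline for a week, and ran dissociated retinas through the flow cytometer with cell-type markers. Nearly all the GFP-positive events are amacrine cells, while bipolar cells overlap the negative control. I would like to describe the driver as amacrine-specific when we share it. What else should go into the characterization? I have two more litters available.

Start with new crosses, because more of the same litters cannot settle specificity. The cytometer detects cells in which both rtTA and this particular GFP transgene work. If the transgene expresses poorly in bipolar cells, they will fall below your gate in every run, even with active rtTA.

1. Pair your TRE-GFP with a tetracycline-controlled driver already known to work in bipolar cells. Use your present dissociation and gates. If bipolar cells remain negative, this assay cannot exclude them.
2. Pair your new driver with a TRE reporter inserted elsewhere, keeping age, doxycycline dose and duration identical.
3. Stain sections for rtTA transcripts and a bipolar marker, which gives you evidence independent of either reporter.
4. For each reporter, calculate the fraction of each cell type that is labeled, as well as that type's share of all labeled cells.

Call the driver amacrine-selective if the reporters agree and can demonstrably display bipolar cells. If either reveals induced bipolar labeling, the other probably missed it. Until then, name the reporter in your description and say that other types may express the driver.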